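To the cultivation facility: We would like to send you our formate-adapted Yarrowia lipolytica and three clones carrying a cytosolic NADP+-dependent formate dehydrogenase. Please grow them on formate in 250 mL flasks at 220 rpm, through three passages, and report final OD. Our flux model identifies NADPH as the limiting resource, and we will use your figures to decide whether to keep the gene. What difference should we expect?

Reply: Your forecast comes from a model that credits a new reaction with its products but charges nothing for harm. Living cells pay for both, so an improvement on paper can vanish in culture even when the shortage was correctly identified.

The uncounted expense here would be reactive oxygen species (ROS). Formate generates them by inhibiting respiratory complex IV, and an over-reduced NADPH pool may produce more. Your clones could finish level with the parent, and you would give up a gene worth having. We can't promise that outcome, as the supporting evidence is narrow and other laboratories' findings are mixed.

Because the enzyme's benefit may appear only once its oxidative cost is removed, we suggest four groups: parent and engineered cells, each with either 10 mg/L butylated hydroxytoluene or matched acetone. Please send three parental clones as well. Under masking, the engineered-to-parent OD ratio should rise with the antioxidant and end above one. A similar boost to both strains would be ordinary stress relief.

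Please also order ROS staining, with 20 µM dichlorofluorescin diacetate for 30 minutes, normalised to OD. We can use glycerol plus formate if cells are scarce. Masking predicts a higher signal in your clones that falls with protection, so hold your decision until you have both sets of readings.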